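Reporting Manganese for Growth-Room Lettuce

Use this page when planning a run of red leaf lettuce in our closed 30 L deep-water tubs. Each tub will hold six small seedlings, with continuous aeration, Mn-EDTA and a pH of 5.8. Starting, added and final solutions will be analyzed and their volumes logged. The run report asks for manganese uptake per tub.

Calculate uptake from harvested tissue. About half the manganese given to lettuce in such tubs is found in neither plants nor solution, so solution loss roughly doubles the answer.

1. Divide three whole plants into young leaves, mature leaves, roots and the rest, because young leaves alone understate uptake.
2. Dry to constant mass at 80 °C, weigh, and analyze with a reference material to catch assay errors.
3. Total dry mass times concentration over all parts and scale to six plants, since the report is per tub.
4. List any further solution loss as unaccounted for, so nobody mistakes it for uptake.
5. Without tissue results, enter solution loss as "at most" that amount. Apply no standard discount, because the gap varies among systems.

A newcomer might ask, "Does anybody know why it goes missing?"

The cause hasn't been settled, and precipitation is only a possibility. Fresh solution contains nearly all the expected manganese, and counting roots doesn't close the gap. The tissue measurement holds whatever the explanation, so enter that value.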